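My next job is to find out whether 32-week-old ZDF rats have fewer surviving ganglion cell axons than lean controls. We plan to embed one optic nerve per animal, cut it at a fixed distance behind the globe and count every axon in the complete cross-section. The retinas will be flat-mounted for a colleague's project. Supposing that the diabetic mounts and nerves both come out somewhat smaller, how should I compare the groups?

Smaller mounts make me think of the trouble with retinal density. Ganglion cells are scarce near the edge of a rat retina, so a mount with less periphery gives more cells per square millimetre even when no cell has changed. If I were comparing densities across unevenly covered mounts, I would align them on the disc and use the region they all share.

My measurement, though, is every axon in a whole nerve section. Axons from the centre and the far periphery all pass through it, whatever later happens to the retina on the slide. No outline enters the count, and I divide by no area. Whether the mounts are small through trimming, shrinkage or smaller eyes has no bearing on it. A thinner nerve doesn't distort a full count either.

So the ordinary analysis is right. I'll code the sections, count blind with one set of criteria and record one total per rat. Then I'll compare the groups with Welch's t-test and report the difference in axon number with its confidence interval.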